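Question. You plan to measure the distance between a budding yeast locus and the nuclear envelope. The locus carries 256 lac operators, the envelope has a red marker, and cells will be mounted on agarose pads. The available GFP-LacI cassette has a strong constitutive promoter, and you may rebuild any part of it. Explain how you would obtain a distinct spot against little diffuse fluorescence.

Model answer. The task is to shrink the free pool of a tight binder while preserving the bound pool. Any pool can be reduced by slower supply or faster removal, but removal may also take molecules off their sites. In that case Kd,app = (koff + kdeg)/kon, where the constants describe dissociation, degradation and association. When koff is small, even modest degradation greatly weakens apparent binding.

The free pool here is the nuclear haze, and the bound pool is the spot. A degron would therefore be expected to reduce both, leaving many cells unmeasurable. At roughly 100 nM free GFP-LacI, it can cost about fifteenfold in spot brightness relative to stable protein. Removal of bound LacI is the probable explanation, although direct interference has not been excluded.

Since a given free concentration can thus support quite different occupancies, I would reduce supply, expressing stable protein from a weak promoter. I would also put GFP at LacI's C-terminus, away from the DNA-binding domain. I would then image a range of expression levels with identical settings, using unlabelled cells to establish autofluorescence. For each cell, I would plot the background-subtracted spot against a surrounding nuclear ring, and finally select the lowest expression that nearly saturates the array.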